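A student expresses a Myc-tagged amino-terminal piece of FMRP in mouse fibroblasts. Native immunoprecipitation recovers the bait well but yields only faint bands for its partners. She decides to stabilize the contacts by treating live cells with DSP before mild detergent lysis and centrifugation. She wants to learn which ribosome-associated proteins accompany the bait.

**What is wrong with the usual 0.5–2 mM?** It can make most of this bait sediment, probably by joining RNA-protein assemblies into networks.

**What should she try instead?** She should begin around 10 µM for 30 minutes at room temperature, testing zero and 0.5–100 µM. Three halvings from 1 mM only reach 125 µM.

**How should she choose?** The window is unverified in her cells, so she should blot both fractions and take the highest dose before pellet signal divided by soluble signal rises for bait or partner.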